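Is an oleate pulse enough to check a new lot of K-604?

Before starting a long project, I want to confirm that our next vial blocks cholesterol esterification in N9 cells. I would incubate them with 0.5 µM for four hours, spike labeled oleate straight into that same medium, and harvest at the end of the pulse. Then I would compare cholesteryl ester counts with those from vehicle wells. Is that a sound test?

It is sound, and you can run it as written.

The case that needs a different assay is timing enzyme recovery after K-604 has been washed away. N9 cells then esterify oleate well beyond the vehicle rate, so the pulse stops being a fair gauge of how much enzyme activity has returned. For that job, you would assay lysates in mixed micelles with excess cholesterol.

You are adding the label to medium that still contains the drug. The block is never released, so there is no washout rebound to confuse the reading. Your question is also about esterification in living cells, which is exactly what the pulse measures.

Give the control wells the same concentration of solvent, and keep the oleate addition small so that it barely dilutes the inhibitor. Pulse all wells for the same length of time, extract the lipids, resolve them by TLC and count cholesteryl ester. Normalize to protein. If labeling is strongly reduced relative to vehicle, accept the lot and start your project.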